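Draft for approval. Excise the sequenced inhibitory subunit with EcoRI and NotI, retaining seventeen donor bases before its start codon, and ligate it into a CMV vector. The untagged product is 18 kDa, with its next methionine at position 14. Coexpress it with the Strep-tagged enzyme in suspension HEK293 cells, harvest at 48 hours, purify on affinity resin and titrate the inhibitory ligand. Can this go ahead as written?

Comments. The draft verifies the gene but selects the product only by its ability to bind something else. Such selection admits any shortened form that still assembles. Inherited upstream sequence can make that form predominate, probably because ribosomes begin further along, although the evidence is limited.

Here the seventeen bases might favour position 14, costing about 1.4 kDa. The preparation would look normal, but if regulation needs those residues, the titration would understate inhibition or miss it entirely. A correct coding sequence doesn't guarantee an intact protein, so amend the draft as follows.

1. Reclone without the donor bases, using a Kozak element and leaving residue two unchanged.
2. Make a control beginning at methionine 14, and sequence both plasmids from promoter through downstream junction.
3. Compare the purified complexes on a gel resolving 1–2 kDa. Look for a single band above the control, and examine a doublet or matching band by mass spectrometry.
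4. Titrate both complexes and the enzyme alone. Accept a negative result only once the terminus is shown to be present.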